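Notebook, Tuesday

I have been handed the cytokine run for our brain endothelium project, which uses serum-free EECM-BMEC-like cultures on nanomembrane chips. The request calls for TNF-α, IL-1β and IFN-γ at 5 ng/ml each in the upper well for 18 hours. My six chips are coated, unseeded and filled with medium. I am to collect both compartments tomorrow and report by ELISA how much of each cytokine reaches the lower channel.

Is 5 ng/ml a problem? It would be with our endothelial monolayers in place, since this mixture can disrupt them overnight at about 25 pg/ml each and remove cells at 50 to 100. Then I would titrate from 1 pg/ml and check coverage first. But these chips are unseeded, so there is nothing to injure, and the concentration only has to suit the measurement. I will load 5 ng/ml as requested, collect both compartments at 18 hours, dilute the samples into the ELISA range and report the fraction that crossed.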